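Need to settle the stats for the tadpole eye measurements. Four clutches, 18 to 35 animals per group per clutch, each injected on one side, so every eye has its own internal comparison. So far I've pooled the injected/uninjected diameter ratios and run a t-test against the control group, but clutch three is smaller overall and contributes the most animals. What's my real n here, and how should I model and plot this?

For generalising across clutches, your n is four, with animals as subsamples. Pooling overstates your precision if the effect varies between clutches. The ratio handles clutch three's smaller size, but not its extra weight.

I'd take each animal's log(injected/uninjected), average by group within each clutch, and run a paired t-test on the four treated and control pairs. Back-transform to report a percentage change with its 95% confidence interval. Avoid Wilcoxon, which cannot reach significance with four pairs.

If you need animal-level covariates, use a mixed model with treatment fixed, clutch and clutch-by-treatment random, and Kenward-Roger degrees of freedom.

Plot individual ratios as faint dots coloured by clutch, overlay clutch means joined between groups, and add a line at 1. Give both clutch and animal numbers in the legend.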